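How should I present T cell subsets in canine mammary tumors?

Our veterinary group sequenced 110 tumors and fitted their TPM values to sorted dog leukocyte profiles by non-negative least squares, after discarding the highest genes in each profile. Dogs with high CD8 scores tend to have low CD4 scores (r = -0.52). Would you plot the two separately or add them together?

You filtered on the leukocyte profiles only, so genes extreme in the tumors remain. These can dominate squared error and trade signal between similar subsets, mimicking biology. Before plotting or adding anything, list each dog's highest signature gene, drop all listed genes from every sample and the reference, and fit again. Continue until r exceeds -0.3. Plot the refitted subsets if distinguishing markers survive, and combine them if the markers are exhausted or the anticorrelation stays. This cutoff is a rule of thumb from human tumors, so verify against stained sections.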